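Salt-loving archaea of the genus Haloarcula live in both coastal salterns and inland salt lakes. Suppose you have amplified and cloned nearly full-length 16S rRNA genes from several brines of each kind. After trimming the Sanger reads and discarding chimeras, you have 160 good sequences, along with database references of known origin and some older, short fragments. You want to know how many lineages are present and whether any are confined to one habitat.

A tree built straight from these sequences could count one organism as several lineages. Haloarcula genomes can carry divergent 16S copies, or paralogs, and each clone captures only one. Uneven sampling of copies can then create or conceal a habitat pattern, even with high bootstrap support. Most of the remedy lies in sorting the sequences first.

1. Align clones and references of at least 1,400 bases with individual copies from complete genomes. Find blocks of differences that separate copies within a strain and recur across strains. Brine clones alone cannot distinguish paralogs from coexisting strains.
2. Use those positions to type every sequence, including references. No identity cutoff is established. Set ambiguous cases aside.
3. Keep the type best represented among references, and count losses per habitat. In the animal symbiont Endozoicomonas, roughly a third may be lost, but your fraction could differ. Analyze any other abundant type separately.
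4. Realign with outgroups from related genera, using MAFFT Q-INS-i, for example.
5. Infer maximum-likelihood and parsimony trees with 1,000 bootstraps each, and a Bayesian tree checked for convergence. GTR with gamma-distributed rates suits the model-based methods.
6. Calculate pairwise relative Robinson–Foulds distances. For fully resolved trees with n tips, divide the number of splits found in only one tree by 2(n − 3). Even filtered 16S data can give values near two-thirds.
7. Interpret only clades in the strict consensus, which retains groups present in all three trees. Favor those spanning several samples, sites, and studies.
8. Add fragments last. Remove other types, flag fragments missing the diagnostic positions, and apply a naive Bayesian classifier trained on your clades at 80% confidence.

Finally, mark type and habitat on an unfiltered tree. A split between copies from one strain cannot represent different organisms. Remember that methods can share biases, and fine ecological distinctions may require genomes.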